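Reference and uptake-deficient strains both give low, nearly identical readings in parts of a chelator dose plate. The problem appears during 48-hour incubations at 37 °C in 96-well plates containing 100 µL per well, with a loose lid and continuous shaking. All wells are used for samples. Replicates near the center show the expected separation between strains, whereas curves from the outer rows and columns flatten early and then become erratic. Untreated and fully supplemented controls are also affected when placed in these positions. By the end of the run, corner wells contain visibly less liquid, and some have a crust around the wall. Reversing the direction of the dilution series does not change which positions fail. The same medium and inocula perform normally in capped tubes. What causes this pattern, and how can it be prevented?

This is evaporation from the edge wells. As they dry, salts and chelator become concentrated, stopping growth regardless of genotype, while crusts and changing menisci make the readings erratic.

1. Use only the inner 60 wells and fill the perimeter with 200 to 300 µL of sterile water. Fill the spaces between wells too, if the plate allows it.
2. Raise the culture volume to 150 to 200 µL, checking that shaking doesn't splash the lid.
3. Tape the lid around its edge or use an optically clear, gas-permeable seal. Confirm that the reference strain still grows normally, because sealing can limit oxygen.
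4. Use a humidity cassette if available, and shorten the run if the strains separate by 24 hours.
5. Scatter replicates across positions so that any remaining gradient isn't mistaken for a dose effect.

To check the fix, run one culture in every sample well for 48 hours and compare curves and final volumes, aiming for less than about 10% loss. If drying persists, shake the plate in a humidified box and read it at intervals, or use the capped tubes.

Exclude the affected positions from existing runs and repeat those doses, since blank subtraction cannot correct for altered growth conditions.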